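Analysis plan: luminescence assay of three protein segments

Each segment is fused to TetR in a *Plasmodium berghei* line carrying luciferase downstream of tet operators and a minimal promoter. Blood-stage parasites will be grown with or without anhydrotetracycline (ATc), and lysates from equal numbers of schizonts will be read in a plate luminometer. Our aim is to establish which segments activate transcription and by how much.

The natural first analysis is to divide untreated by treated luminescence and call any segment with a large ratio active. We will use that ratio only to describe switch performance. ATc detaches the entire protein from DNA, and TetR itself can drive expression in this parasite, so an inert segment could score well in every replicate.

The primary comparator will therefore be a line expressing TetR with nothing attached. All constructs will be single-copy integrations sharing a locus, promoters and reporter, since episome numbers vary. An immunoblot will check that TetR protein levels are comparable.

Using mean untreated luminescence, we will calculate fold activation as (fusion − wild type) / (TetR-only − wild type). The baseline is known from just one reporter design and may be negligible in ours. If the denominator is near zero, we will report fusion minus TetR-only.

A segment will count as active only if it significantly exceeds TetR-only across independent experiments. Comparable signals will be reported as no detectable contribution. Should the comparator be unavailable, each segment's contribution will be reported as undetermined.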